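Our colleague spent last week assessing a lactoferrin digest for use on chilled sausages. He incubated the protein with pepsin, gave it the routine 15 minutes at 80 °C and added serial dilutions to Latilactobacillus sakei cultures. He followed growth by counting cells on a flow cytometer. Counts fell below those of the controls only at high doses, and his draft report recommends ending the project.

The recommendation is premature, because he tested only heated material. Whatever instrument measures growth, heat inactivation may leave only about a twentieth of the potency. Lactoferricin's stability does not establish that of the other active components.

He should halve fresh digests, heating one portion and titrating the other to a stable pH 8.0 with 1 M NaOH. After matching pH and salt, he should compare the lowest inhibitory doses. Evidence for this loss is sparse, but a repeatable gap of fourfold or more would support it here. The unheated result should guide his recommendation.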